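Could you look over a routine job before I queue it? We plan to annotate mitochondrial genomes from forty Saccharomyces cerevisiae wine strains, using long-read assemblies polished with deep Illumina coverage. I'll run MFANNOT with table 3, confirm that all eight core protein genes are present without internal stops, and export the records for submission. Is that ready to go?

The usual fear with long reads is frameshifts from homopolymer errors, but your Illumina polishing should deal with those.

I am more concerned that a table chosen for reading genes will also be used for finding their edges. A program allowed an extra kind of start signal will find it wherever it occurs by accident. If the added stretch keeps the reading frame, tests for broken genes have nothing to detect.

Table 3 reads AUA as methionine, which is right for your strains, but MFANNOT then also lets genes begin there, although AUA initiation has not been established in yeast mitochondria. The AT-rich DNA ahead of these genes offers plenty of candidates. Expect many starts to land too far upstream. Both of your checks would pass, and you would submit proteins with spurious residues at the front.

Change the job so that table 4 locates the genes and table 3 translates them. Run MFANNOT with `-g 4`, which introduces no premature stops because the two tables share their stop codons. Extract and join the exons at those coordinates, and translate them yourself with table 3. Throw away MFANNOT's own proteins, which will be wrong at every CUN and AUA, and correct the translation table to 3 in the exported records. Before submitting, check that each core gene begins with AUG and that its N-terminus lines up with a curated homolog.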